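An antibody cocktail is meant to show which mitochondrial respiratory complexes are deficient in a patient's cells. It represents complex IV by one subunit, MT-CO2. When mitochondrial ribosomes are faulty, that band can stay normal while enzyme activity falls, possibly because the subunit is long-lived. In general, finding a part overstates how well the whole works.

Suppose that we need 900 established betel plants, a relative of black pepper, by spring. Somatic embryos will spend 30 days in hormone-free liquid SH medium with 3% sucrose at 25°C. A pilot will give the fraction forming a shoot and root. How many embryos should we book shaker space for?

This booking also treats presence as performance, which hides any later failure.

| Blot | Propagation |
|---|---|
| Subunit visible | Root visible |
| Enzyme works | Plant survives in soil |
| Deficiency missed | Too few embryos started |

The match is one of logic, and the remedy comes from black pepper. There, 3% sucrose gives weak taproots and roughly 50% survival even after a charcoal rooting passage, while 3% glucose gives thick taproots and about 99% survival after direct potting in a controlled room.

Betel may prefer another sugar, so test before booking. Run at least three flasks each with 30 g/L glucose or sucrose, score root thickness and branching, and schedule the pilot through hardening. Multiply conversion by survival for each sugar, then divide 900 by the better yield.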